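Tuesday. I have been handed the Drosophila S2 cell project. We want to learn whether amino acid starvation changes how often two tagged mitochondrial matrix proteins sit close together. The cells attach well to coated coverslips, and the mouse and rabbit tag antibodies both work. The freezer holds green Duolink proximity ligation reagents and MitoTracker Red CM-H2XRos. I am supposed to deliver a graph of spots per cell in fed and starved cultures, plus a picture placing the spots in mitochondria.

It would be convenient to get the graph and picture from one coverslip, but loading this MitoTracker before fixation can cost me spots. Would fed and starved cells lose the same fraction? I cannot assume so, since starvation may shift membrane potential and hence dye uptake. The graph has to come from cells that never saw the dye.

1. For each condition in every independent experiment, I will seed one set for counting and a parallel set for localization.
2. The counting set stays undyed, as do its controls, which are primary antibody omission and cells lacking one tagged protein.
3. Only the localization set gets MitoTracker while alive. I will start with 500 nM for 30 minutes.
4. I will fix everything in 4% paraformaldehyde and permeabilize with 0.1% Triton X-100. Both sets then go together through blocking, overnight primaries, PLUS and MINUS probes, ligation, amplification and DAPI mounting.
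5. For the graph, I will take stacks through whole undyed cells, make maximum projections, choose one threshold from the controls, and divide spots by nuclei.
6. For the picture, I will use single planes of dyed cells, because projection can fake overlap. Sparse spots there need not worry me, and those cells stay out of the counts.
7. Starvation could also change how much mitochondrial material there is. I will measure volume in the dyed set, or area by immunofluorescence on spare coverslips if potential differs. If content moves, I will also report mean undyed spots per cell divided by mean content per cell.

The evidence for this loss is slim, and I do not know its size in fly cells. I can check by imaging both sets identically and calculating 1 − (dyed/undyed spots per cell) for each condition. Unless that is small beside the starvation effect and similar in both, the sets stay separate.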